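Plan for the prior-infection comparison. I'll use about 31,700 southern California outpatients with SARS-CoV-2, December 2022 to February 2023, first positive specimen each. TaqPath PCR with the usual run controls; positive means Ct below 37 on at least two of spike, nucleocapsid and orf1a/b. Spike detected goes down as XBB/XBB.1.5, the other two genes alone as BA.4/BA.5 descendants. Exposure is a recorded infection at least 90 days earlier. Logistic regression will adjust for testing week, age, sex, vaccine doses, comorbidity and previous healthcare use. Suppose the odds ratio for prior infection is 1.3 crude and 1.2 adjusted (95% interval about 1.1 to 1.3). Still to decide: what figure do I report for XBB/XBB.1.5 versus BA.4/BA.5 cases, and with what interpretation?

The obvious figure is the adjusted odds ratio of 1.2, indicating that recorded prior infection is modestly more common among XBB/XBB.1.5 cases. The crude 1.3 includes differences in calendar time and patient characteristics.

Could the spike proxy have created this? BA.4/BA.5 descendants, including BQ.1, carry the 69–70 deletion that causes spike dropout, whereas XBB lacks it. Those two families dominated that winter. BA.2.75 descendants such as BN.1 and CH.1.1 also give a spike signal, but made up only roughly 5% of cases. They would matter most in early December and become a small minority of spike-positive specimens as XBB.1.5 expanded. To explain the whole result, they would need a much stronger association with prior infection than the one observed.

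Weak XBB specimens could also lose spike and be counted as BA.4/BA.5. That mainly affects the small fraction near the detection limit. Random losses would dilute the association, and if reinfections have lower viral loads, the losses would move previously infected people into the comparison group, again lowering the odds ratio. Neither error is likely to overturn the finding.

The straightforward reading holds. I'll report an adjusted odds ratio of 1.2 (95% interval about 1.1 to 1.3), with the crude figure alongside. XBB/XBB.1.5 cases had about 20% higher odds of recorded prior infection than BA.4/BA.5 cases, consistent with modestly greater escape from infection-derived immunity.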